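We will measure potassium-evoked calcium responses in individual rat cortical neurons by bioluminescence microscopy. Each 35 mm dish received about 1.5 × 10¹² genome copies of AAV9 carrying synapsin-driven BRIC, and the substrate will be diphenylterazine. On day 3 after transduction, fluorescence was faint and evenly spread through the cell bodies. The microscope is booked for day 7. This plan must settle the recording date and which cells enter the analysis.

Keep the day 7 booking and let expression build. Waiting becomes risky with strongly expressed Orange CaMBI 110, which can gather into fluorescent puncta by about day 5, leaving affected cells nearly dark in bioluminescence and unresponsive. These neurons express BRIC, a different sensor that is not known to behave that way, so the deadline does not carry over. After the routine check of cell health and fluorescence, we will add diphenylterazine, record a baseline and depolarize. All healthy expressing neurons will enter the analysis, with the usual corrections for background and substrate decay.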